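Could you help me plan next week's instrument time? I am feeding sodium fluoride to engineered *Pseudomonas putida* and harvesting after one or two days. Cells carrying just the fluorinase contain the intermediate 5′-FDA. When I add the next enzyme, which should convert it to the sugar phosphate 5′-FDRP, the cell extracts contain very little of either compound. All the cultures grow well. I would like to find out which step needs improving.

Your pathway may already work, so give the first slot to culture supernatants. They probably contain most of your 5′-FDRP. Its charge restricts passage only through intact membranes, and good growth can conceal damage from fluoride.

1. Collect medium, wash, and cells before feeding and roughly 2, 24, and 48 hours afterward. Measure both compounds in each, and extend your medium standards well below one micromolar.
2. Determine recoveries with known additions, spiking pellets before extraction so that handling losses do not pass for empty cells.
3. Convert each reading to an amount by multiplying by volume and dividing by recovery, using the same culture volume throughout. Divide the medium amount by the sum to get the share outside. If the pellet is unquantifiable, insert its quantification limit and call the share a minimum.
4. After a day, compare density-normalized propidium iodide staining with NaF, matched NaCl, and no addition, including a nonproducing strain. A rise confined to NaF points to fluoride.

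Redesign the pathway only if the total per dry weight remains low. The exact split is poorly established, and export remains possible alongside leakage.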